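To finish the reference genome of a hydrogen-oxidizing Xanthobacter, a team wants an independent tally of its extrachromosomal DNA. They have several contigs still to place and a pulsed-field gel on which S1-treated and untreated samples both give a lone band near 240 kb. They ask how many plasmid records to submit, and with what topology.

Hybridize a unique probe for each candidate replicon to both lanes, wells included, before counting. The reason follows from mobility. Linear DNA runs by length, while large circles can stay trapped until S1 linearizes them. A trapped 240 kb circle would thus merge with the visible plasmid, so the band establishes only a lower bound. That circle's probe reveals it by marking the untreated well and the treated band.

Since trapping is not universal, topology must come from geometry. One cut far from any supposed ends turns a circle into one full-length fragment and a linear plasmid into two shorter ones.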